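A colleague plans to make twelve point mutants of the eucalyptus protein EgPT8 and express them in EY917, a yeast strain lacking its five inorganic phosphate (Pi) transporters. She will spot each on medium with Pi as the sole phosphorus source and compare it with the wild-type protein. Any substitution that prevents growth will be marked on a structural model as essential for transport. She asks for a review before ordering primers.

Wild-type EgPT8 itself fails to rescue this strain on Pi alone, although it visibly outgrows the empty vector when 1 mM glycerol-3-phosphate (G3P) is also present. Her plan could therefore make harmless substitutions look essential.

She should pour three sets of plates: Pi alone, Pi with 1 mM G3P, and G3P alone. Each needs wild-type EgPT8, the empty vector and EgPT4, which rescues on Pi alone. She should use pH 5.8 and 28°C and compare dilutions on days three and six. Mutants can be judged only if the controls behave and the wild type shows its advantage on the mixed plates. An advantage that depends on added Pi suggests weak transport, while an equal one on G3P alone leaves the substrate open.

Is this sure to reveal changes in transport? No. The plate contrast rests on visual scoring of this one protein, which might be helping cells use G3P itself. She should go ahead with all three sets, and mark a residue as essential for transport only after tracer uptake confirms a loss relative to the wild type.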